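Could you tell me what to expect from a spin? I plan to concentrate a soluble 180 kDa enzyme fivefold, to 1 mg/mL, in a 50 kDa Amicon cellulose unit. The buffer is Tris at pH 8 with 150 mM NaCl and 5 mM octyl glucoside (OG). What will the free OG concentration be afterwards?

Losing the enzyme is unlikely, since it is over three times the cutoff. You are also trusting a size rating to tell you where a detergent goes, which can fail when the detergent forms clusters. Their mass doesn't predict retention, and nobody knows quite why. Dilute DDM, for instance, builds up in your unit yet passes through PES of the same rating.

That uncertainty concerns micelles, however, and OG only forms them at around 20 to 25 mM. At 5 mM you have monomers of about 0.3 kDa, which travel with the water, and this device passes OG freely even at ordinary working concentrations. Expect about 5 mM free OG at the end. Spin as usual, and use that figure without correction.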